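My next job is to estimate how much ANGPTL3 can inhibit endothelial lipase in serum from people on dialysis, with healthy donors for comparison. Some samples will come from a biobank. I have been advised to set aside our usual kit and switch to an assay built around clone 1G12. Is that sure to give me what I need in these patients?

With a total kit alone, I would be adding monomers and trimers together. In healthy human serum, full-length monomer predominates and the total lies far above the trimer concentration. Only trimeric ANGPTL3, of those two forms, is likely to inhibit the lipase.

So will the switch work? For measuring trimers in my healthy donors, yes. Using 1G12 on both sides largely excludes monomer, whose one epitope is taken up by capture. For dialysis patients, I cannot assume the same gap, because it was established in healthy serum and disease could alter the proportions. The assay may also miss heavily cleaved trimers, and it is not a validated guide to inhibition inside a patient.

I will fix the feeding state and set up streptavidin Meso Scale Discovery plates with biotinylated 1G12 below, ruthenium-labelled 1G12 above and a verified trimer curve. I will measure ANGPTL3/8 independently, since it is about as inhibitory.

Any replacement clone gets a spike test, which I will also apply to 1G12 in patient serum. One aliquot receives wild-type trimer and another receives L124A monomer before size fractionation. I need two different peaks of added total protein, and a clear same-antibody increase only from wild type. If that fails, I sort out the reagents before continuing.

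Then I will put unspiked patient and control samples through both assays with a shared trimer calibrator. If they agree, our kit stays. If the kit is much higher, I list trimers separately, without attributing the whole difference to monomer, since fragments may contribute.

The monomer's origin is unsettled, so I will also compare stored serum with plasma assayed straight after the same draw, including trimer recovery controls. If plasma holds a larger trimer share, I will collect fresh plasma. If the shares are alike, I will use the biobank and report trimers and ANGPTL3/8 for both groups.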